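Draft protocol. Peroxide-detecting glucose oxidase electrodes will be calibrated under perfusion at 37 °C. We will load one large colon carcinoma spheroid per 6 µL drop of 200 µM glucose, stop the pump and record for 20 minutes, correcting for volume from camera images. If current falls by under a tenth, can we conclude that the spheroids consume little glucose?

Comments. Evaporation is the obvious concern, but your imaging covers it. Look instead at calibrating in moving liquid and measuring in still liquid. A sensor that reads a reaction product keeps up with its target only while old product is removed. Here the product is hydrogen peroxide, which can take hours to clear without flow. It could hold the current up while most of the glucose disappears, so your conclusion wouldn't follow. Some setups show little interference, so test yours.

1. Add an enzyme-free, hydrogel-coated electrode to each drop, and run tissue-free drops under the planned conditions.
2. Keep direct calibration if enzyme-free current stays small and those drops read correctly.
3. If peroxide is substantial, model it as a second species. Measure its clearance constant, kP, in still peroxide-only solution, and extend recordings to hours.
4. Fit evaporation-corrected current to a·exp(−kP·t) + c·exp(−kt). Subtract the enzyme's rate constant from k to obtain the tissue's.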